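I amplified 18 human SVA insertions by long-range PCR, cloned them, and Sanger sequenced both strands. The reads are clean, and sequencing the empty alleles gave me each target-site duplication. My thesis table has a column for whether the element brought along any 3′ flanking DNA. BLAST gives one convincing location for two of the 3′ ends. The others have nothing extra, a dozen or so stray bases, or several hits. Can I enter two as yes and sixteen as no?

Not yet. A dozen bases cannot be placed by genome-wide BLAST, but real transductions run down to roughly 9 bp, often comprising just the source's target-site duplication.

Compare those clones with closely related SVAs, flanks included. Enter yes if the stray bases match what immediately follows a candidate's tail, starting with its duplication rather than your insertion's. Try unrelated flanks too, since A-rich matches arise easily. Enter unresolved if nothing fits.

Where BLAST returns several locations, disregard those ending in poly(A) or lying inside an SVA's duplication pair. They are probably siblings. A clear remaining origin also earns a yes.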